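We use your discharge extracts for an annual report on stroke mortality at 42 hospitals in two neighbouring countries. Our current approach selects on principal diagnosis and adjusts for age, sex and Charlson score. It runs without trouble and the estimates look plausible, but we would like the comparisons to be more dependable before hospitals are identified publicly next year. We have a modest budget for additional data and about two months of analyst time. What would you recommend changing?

I would spend the money on linkage to death registrations and report 30-day mortality wherever death occurs, since in-hospital rates favour hospitals that discharge or transfer early. Apply now, as approval may outlast the analysis. Then, in order:

1. Spend two weeks harmonizing the cohort. Join transfers into one episode attributed to the first admitting hospital, exclude rehabilitation stays, separate ischaemic from haemorrhagic stroke, and check each hospital's use of unspecified stroke (I64). Ask whether both countries record emergency department deaths as admissions, since omitting them lowers mortality even with linkage. How much this matters for stroke is uncertain, so if the rules differ, rerun without same-day stays, both deaths and survivors, in both countries.
2. Give three weeks to severity, the main predictor Charlson misses. Add admission NIHSS from stroke registries if available. Even a subset will show whether adjustment moves hospitals, particularly thrombectomy centres.
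3. Take a week to compare coding depth and the countries' principal diagnosis rules. Remove hemiplegia and cerebrovascular disease from Charlson when they describe the current stroke.
4. Use the remaining fortnight to fit a hierarchical logistic model on three pooled years. Publish estimates with intervals instead of ranks, and use funnel plots with 99.8% limits to screen for outliers.

If linkage is unavailable in either country, use in-hospital deaths within 30 days for both, check against seven-day mortality (which is more sensitive to any missing early deaths), and put the money into chart review of severity and coding. Benchmark within each country if the coding cannot be reconciled.

Send hospitals their results and case lists privately well before publication, because they will spot errors you cannot.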